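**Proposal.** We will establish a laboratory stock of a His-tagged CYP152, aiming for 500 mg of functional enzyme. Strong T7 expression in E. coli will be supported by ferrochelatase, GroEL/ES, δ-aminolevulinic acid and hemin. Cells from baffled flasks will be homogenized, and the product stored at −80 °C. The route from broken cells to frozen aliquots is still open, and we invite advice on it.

**Review.** Every provision for cofactor loading in this paragraph ends at harvest. Such provisions help, but a strongly expressed protein may still emerge partly unfilled, and capture by a tag will carry that mixture into the final tube.

For CYP152s, roughly half the soluble enzyme can lack heme under these conditions, for reasons that remain unexplained. A direct purification could meet your target by mass while supplying only half the functional enzyme, and would miss a chance to rescue much of the remainder.

I recommend incubating the lysate with hemin before any chromatography. Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and centrifuge. Add polyethylenimine to 0.1% (v/v), centrifuge again, and assay the supernatant for total protein. Add 20 mg hemin per gram of protein, ideally freshly dissolved in a little dilute NaOH, and recheck the pH. After 16 hours, spin and load onto Ni-NTA. Wash with 50 mM imidazole, elute with 250 mM, and desalt.

Budget for about 75% occupancy and a 1.5-fold gain in holoenzyme. Experience within the family is limited, so on the first run purify an untreated portion too, and compare occupancy and total activity before fixing the culture volume.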